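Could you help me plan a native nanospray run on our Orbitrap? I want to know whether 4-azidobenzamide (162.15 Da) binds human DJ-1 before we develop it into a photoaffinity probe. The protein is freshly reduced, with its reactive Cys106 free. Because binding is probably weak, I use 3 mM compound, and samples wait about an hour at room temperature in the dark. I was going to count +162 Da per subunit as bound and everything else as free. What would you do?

Add two covalent-reaction signals to your search. Even without light, copper or alkyne, a millimolar aryl azide can modify a reactive thiol within that hour, so your scheme could count reacted protein as free. Per subunit, look for a sulfenamide at 162.15 − 28.01 = +134.14 Da and sulfur loss at −32.06 Da, extending deconvolution below the parent. Confirm them in a denaturing run, alongside vehicle-only and thiol-blocked protein, which should show neither. Evidence across proteins and azides is thin, so take a time course at 3 mM before interpreting binding.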